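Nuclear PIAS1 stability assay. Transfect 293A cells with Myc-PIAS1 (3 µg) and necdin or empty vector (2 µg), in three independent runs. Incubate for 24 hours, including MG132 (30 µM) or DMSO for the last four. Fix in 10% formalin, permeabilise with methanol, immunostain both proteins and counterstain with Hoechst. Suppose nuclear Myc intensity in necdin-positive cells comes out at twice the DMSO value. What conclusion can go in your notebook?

Conclusion: Four hours of MG132 doubles nuclear Myc-PIAS1 in necdin-positive cells, which supports ongoing proteasome-dependent turnover of PIAS1 in these cells.

Reasons: When degradation is blocked and synthesis continues, a short-lived protein accumulates. Doubling in four hours would fit a half-life of roughly three hours, assuming an initial steady state, unchanged synthesis and complete inhibition. This is only a plausibility estimate.

I considered whether MG132 could simply have moved the protein, since proteasome inhibition can gather proteins into nuclear foci or aggregates. For import to double the nuclear signal, a pool at least as large as the nuclear one would have to lie in the cytoplasm of DMSO-treated cells. PIAS1 is already predominantly nuclear, so there is too little outside to supply that increase. Rearrangement within the nucleus would brighten some spots at the expense of others, without doubling whole-nucleus intensity in unsaturated images. Any movement of necdin faces the same limit, as it has little cytoplasmic PIAS1 to bring along. Accumulation is therefore the reasonable reading.

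This comparison is between MG132 and DMSO in cells containing necdin. How much of the turnover necdin causes will be read from the empty-vector arms of the same three runs. If necdin promotes degradation, it should give a lower DMSO baseline and a larger fold recovery with MG132.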